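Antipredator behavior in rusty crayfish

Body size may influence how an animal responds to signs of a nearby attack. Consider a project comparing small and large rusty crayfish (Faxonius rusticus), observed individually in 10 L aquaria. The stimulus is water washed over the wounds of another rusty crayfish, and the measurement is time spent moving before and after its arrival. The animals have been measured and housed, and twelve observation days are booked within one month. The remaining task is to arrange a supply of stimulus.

Prepare one pooled, frozen batch, and establish that it works in this species before depending on it. In northern crayfish, wound rinse retains activity for about a month at −20°C and can be diluted to one donor per 10 L. If rusty crayfish are similar, three donors will serve where daily preparation would take twelve and tie each day's results to a different animal. Findings on freezing are inconsistent across laboratories, however, and may not carry over between species.

Select three or more donors, including males and females. After ten minutes of chilling, kill each with a midline split, without chemical anesthesia. Make five cross-sections, one through each claw palm and three at abdominal joints. Rinsing both sides of every cut with 10 mL of water per side yields 100 mL per donor. Filter and mix the rinses, reserve a little for immediate testing, and freeze the rest at once in single-day vials, with extras.

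Compare fresh rinse, thawed rinse and water, using the dilution intended for the project. Tenfold is a sensible starting point. If both rinses reduce movement similarly relative to water, proceed. If only fresh rinse does, the frozen stock is unsuitable. If neither does, examine the dose and the assay before drawing conclusions about freezing.

For every trial, observe five minutes before and five minutes after dosing, supplying food odor ahead of both periods to encourage walking. Exclude animals with under 30 seconds of baseline movement. Introduce 20 mL of diluted rinse within about 5 cm of the subject, which at tenfold dilution gives 0.002 donors per liter of aquarium water. Express the response as (after − before)/before.

Thaw and dilute a new vial daily, discarding it after about 3.5 hours. Continue water controls in both size classes until the end, because early success does not establish a month's shelf life.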